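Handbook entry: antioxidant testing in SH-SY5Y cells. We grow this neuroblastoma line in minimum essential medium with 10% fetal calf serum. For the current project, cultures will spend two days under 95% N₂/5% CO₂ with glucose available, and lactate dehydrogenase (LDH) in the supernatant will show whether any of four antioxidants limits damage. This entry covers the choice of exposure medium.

1. Keep 10% serum in the deoxygenated medium, without prior starvation. Removing it lowers assay background but can nearly abolish injury, apparently because resting cells spend less ATP making protein.
2. Subtract matching cell-free blanks, since serum contains LDH.
3. First compare hypoxia and normoxia, with and without serum, at 24, 48 and 72 hours. The evidence comes from one line, and some non-neuronal tumour lines respond oppositely. Select clear, partial injury.
4. Include 5 µg/mL cycloheximide, because slowing translation should protect. Check whether successful antioxidants also slow it.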